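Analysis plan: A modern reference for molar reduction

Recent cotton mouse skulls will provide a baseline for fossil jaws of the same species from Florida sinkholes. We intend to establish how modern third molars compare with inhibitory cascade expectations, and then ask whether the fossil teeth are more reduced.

Crown areas come from multiplying length by width, so their ratios carry changes in both dimensions along the row. Cotton mouse third molars look reduced against prediction by area, yet enlarged by length. Neither measure has a proven claim to be "size."

We will take maximum lengths and widths from complete rows and calculate D = (M3 − 2 × M2 + M1)/M1 under both measures on identical specimens, reporting each mean's direction. Negative values indicate a shortfall. We will keep two baselines and compare fossil lengths with modern lengths, and fossil areas with modern areas.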